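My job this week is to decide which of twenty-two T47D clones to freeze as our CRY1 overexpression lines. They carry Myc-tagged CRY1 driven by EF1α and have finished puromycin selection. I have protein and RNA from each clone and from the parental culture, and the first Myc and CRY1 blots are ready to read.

Keep every clone with full-length Myc-CRY1 and choose by DBP repression, with no minimum for total CRY1 at any stage. I need this rule because CRY1 suppresses its own gene and its protective PER partners, so a functioning clone can show less protein than parental despite tenfold more message. I will compute DBP as 2^(−ΔΔCt) against parental, using a nonglycolytic reference, and freeze clones whose decrease reproducibly exceeds control variation. How often protein falls is unknown, so I will compare independent clones without requiring a drop.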